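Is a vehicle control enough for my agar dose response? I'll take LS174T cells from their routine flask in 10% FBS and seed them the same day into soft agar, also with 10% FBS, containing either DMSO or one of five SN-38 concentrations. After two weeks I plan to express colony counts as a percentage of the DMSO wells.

Agar counts reflect both what is in the well and how the cells were grown beforehand. When LS174T cells first spend days in 3% FBS, their untreated baseline may drop, at least going by anecdote, and a separate control from 10% is needed to show normal ability.

Your cells come straight from 10% FBS, so your DMSO wells already serve both purposes. Seed equal viable numbers from one suspension, keep DMSO constant, and check that those wells form colonies. Then calculate your percentages as planned, with no extra control.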